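A short piece of rat lymph vessel slows its beating when fluid is pushed through it. A longer piece, under the same pressure gradient, usually carries on, probably because its greater resistance leaves too little shear on the wall.

In mouse brain, a diluted activating vector switches on fluorescence in scattered hippocampal neurons. The same dilution leaves Purkinje cells unlit even when the vectors reach them, probably because their activation threshold is higher. Both systems can respond, but receive a stimulus sized for something more sensitive.

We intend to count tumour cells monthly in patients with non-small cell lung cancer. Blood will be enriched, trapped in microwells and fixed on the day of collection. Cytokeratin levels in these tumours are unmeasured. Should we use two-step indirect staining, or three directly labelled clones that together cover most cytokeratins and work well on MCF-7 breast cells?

Success on a sensitive target is again being extended to an unknown one, where a modest response could read as zero.

- Short vessels and hippocampal neurons correspond to cytokeratin-rich MCF-7 cells.
- Long vessels and Purkinje cells correspond to weakly expressing tumour cells.
- The gradient and dilution correspond to the conjugates' limited brightness.

Despite their broad coverage, direct conjugates may reveal only a tenth of weak expressers. Take the two-step route, which finds roughly half to three quarters of weakly expressing cultured cells spiked into blood, though recovery from patients may differ. Use unlabelled mouse IgG1 primaries for 30 minutes, wash, then give a bright anti-IgG1 secondary 20 minutes. Pair it with IgG2a CD45-PE, since an IgG1 clone would make leukocytes appear cytokeratin-positive.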